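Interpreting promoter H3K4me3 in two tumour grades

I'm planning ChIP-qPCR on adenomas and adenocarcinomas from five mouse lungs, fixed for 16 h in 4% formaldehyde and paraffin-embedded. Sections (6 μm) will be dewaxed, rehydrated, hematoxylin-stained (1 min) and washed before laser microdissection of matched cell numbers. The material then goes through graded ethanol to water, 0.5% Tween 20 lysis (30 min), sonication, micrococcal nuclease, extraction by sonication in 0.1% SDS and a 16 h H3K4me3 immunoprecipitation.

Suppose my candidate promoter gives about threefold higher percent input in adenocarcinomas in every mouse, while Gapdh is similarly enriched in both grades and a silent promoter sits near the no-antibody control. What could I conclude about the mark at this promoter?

You could conclude that this promoter carries more H3K4me3 in the adenocarcinomas, with about threefold higher signal averaged over the dissected cells.

Long fixation, embedding and hematoxylin staining could reduce chromatin recovery, but to create your result they would have to affect the grades differently. Both come from the same lungs and undergo the same processing with matched cell numbers. A general difference in epitope survival or immunoprecipitation efficiency should also shift Gapdh, which stays similar, while the silent promoter shows that background is low. Percent input accounts for differences in starting chromatin and locus copy number. With agreement in all five mice, you have a consistent association between higher grade and increased promoter H3K4me3.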